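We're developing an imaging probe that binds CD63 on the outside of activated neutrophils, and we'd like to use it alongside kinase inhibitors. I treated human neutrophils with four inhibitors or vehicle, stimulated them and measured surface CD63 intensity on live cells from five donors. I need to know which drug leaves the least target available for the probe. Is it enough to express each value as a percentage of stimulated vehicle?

Surface CD63 reflects resting traffic plus delivery from primary granules and other vesicles. That causes trouble when it stands in for granule release, which calls for a cargo assay and a resting baseline for each drug. Your probe, however, binds surface CD63 itself, however it got there. A drug that lowers the resting amount really does remove target.

Go ahead as planned. Subtract background staining, calculate 100 × treated intensity / stimulated vehicle intensity within each donor, and average across donors. The lowest value identifies your drug, with differences inside the noise counted as ties.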